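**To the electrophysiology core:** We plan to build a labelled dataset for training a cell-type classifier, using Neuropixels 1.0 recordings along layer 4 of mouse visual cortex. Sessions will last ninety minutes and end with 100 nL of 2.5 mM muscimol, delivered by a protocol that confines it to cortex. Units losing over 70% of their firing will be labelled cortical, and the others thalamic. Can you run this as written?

**Reply:** Diffusion into the thalamus is what most people would query, but your delivery protocol covers that.

We are more concerned that drug sensitivity is serving as ground truth. An inhibitor can affect a related process, which then inherits the target's label. The zinc chelator TPEN, for instance, also removes copper, so copper's effects get reported as zinc's.

Thalamic axons could be your copper, possibly through lost cortical feedback or presynaptic receptors. Your classifier would learn from axons marked as cortical cells.

Muscimol injected into cortex can lower axonal firing by around 80%, beyond your threshold, and confining it may not prevent this. Other groups' findings vary, so let us check first. We suggest labelling putative axons by continued firing next to nearly silent cortical neurons, together with a second waveform peak over 1 ms long on more than 10 channels. Please also add a final injection of tetrodotoxin into the visual thalamus (100 nL, 100 µM), which should extinguish their remaining spikes. Keep ambiguous units out of the training set.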